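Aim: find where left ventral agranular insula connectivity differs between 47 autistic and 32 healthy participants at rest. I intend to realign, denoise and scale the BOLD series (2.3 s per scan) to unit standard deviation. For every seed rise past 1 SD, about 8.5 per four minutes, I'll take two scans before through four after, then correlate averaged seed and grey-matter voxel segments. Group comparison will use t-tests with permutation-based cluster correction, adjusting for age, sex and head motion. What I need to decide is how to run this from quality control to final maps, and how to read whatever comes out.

The straightforward reading is that a corrected cluster marks where the groups differ in how closely the local signal follows the insula during its large excursions.

Could discarding the remaining scans distort the maps or hide a difference? That would require the omitted periods to carry much of the coupling. Each window has seven scans, so 8.5 events cover up to about 60 of the 104 scans in four minutes, fewer with overlap. The windows span the rise and fall of the largest fluctuations, which contribute most to ordinary correlation anyway. Both groups are selected by the same rule on standardised signals. The selection is therefore reasonable for this aim.

Run it in this order:

1. Check registration and seed coverage, and apply preset motion exclusions blind to diagnosis.
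2. Realign, normalise, denoise and scale the series.
3. Detect upward crossings, drop incomplete or motion-contaminated windows, and record event counts by group.
4. Average the segments, correlate seed with each voxel, and Fisher-transform the maps.
5. Fit group with age, sex and mean framewise displacement, using at least 5,000 permutations, a cluster-forming p of 0.001 and family-wise p below 0.05 across both directions.
6. Report cluster extent, peak coordinates, direction and each group's mean.

The straightforward reading holds. Surviving clusters show stronger or weaker event-related insula connectivity in autism, without implying direction of influence. An empty map means that no difference was detected at this sample size.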